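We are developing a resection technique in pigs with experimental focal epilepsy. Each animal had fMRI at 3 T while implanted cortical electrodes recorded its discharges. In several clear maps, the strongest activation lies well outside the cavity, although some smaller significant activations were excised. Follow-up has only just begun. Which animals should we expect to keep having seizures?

Expect continued seizures only where the surgery missed every significant cluster. Signal loss around implanted contacts may make the crucial activation look minor, so a pig with a smaller cluster excised could do well despite its surviving maximum. Give such animals no prediction, and do likewise where the cavity overlaps the main cluster but narrowly misses its peak. List both groups separately, because merging them with the clear cases can produce many false forecasts of failure. This rests on sparse human evidence that varies between groups, so verify it against your pigs' eventual seizure counts.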